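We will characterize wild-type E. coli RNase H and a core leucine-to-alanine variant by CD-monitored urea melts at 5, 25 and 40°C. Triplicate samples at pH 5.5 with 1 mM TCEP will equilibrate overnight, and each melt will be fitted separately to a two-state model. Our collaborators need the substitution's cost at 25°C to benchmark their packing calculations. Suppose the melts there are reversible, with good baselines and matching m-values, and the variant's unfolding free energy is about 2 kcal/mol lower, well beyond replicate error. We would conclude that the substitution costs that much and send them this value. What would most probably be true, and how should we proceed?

Could anything in the tubes create a false difference? Urea slowly forms cyanate, which can carbamylate the protein. But one night at 25°C and pH 5.5 should cause little modification, and both proteins get the same exposure. The 40°C samples are more vulnerable, but separate fits keep them out of the reported number.

What about TCEP? It keeps the three cysteines reduced. Its hydrochloride is also acidic, but 1 mM is a small load for an ordinary buffer. It should barely interfere with CD near 222 nm. Reversible melts also argue against serious oxidation or aggregation.

Is the two-state model safe? RNase H folds through a partly structured intermediate, so a core substitution could populate that state at equilibrium. I would then expect a broader transition and a lower apparent m-value. Here the m-values match. That also argues against a large change in residual structure in the unfolded state. With good baselines and equal slopes, much of the extrapolation error should cancel in the difference.

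Is the size believable? Yes. Replacing a buried leucine with alanine removes three carbons, and about 2 kcal/mol is an ordinary cost. The value includes lost hydrophobic burial and any structural relaxation, as any measured folding cost does.

I am fairly confident that the substitution really destabilizes the protein by about 2 kcal/mol under these conditions. Go ahead and send the value, with its uncertainty, as the unfolding free energy difference at 25°C and pH 5.5 in your buffer.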